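An acceptance rule drawn from familiar examples makes its mistakes among the unfamiliar ones.

Certain immune cells from mouse tumours carry tiny proton currents. Electrical leak distorts the voltage at which these currents appear to reverse, so quality standards suited to large currents would probably reject many valid recordings.

In malaria parasites, the protein that sticks infected red cells to uninfected ones may be sought by demanding that it be exclusive to sticky lines. The true adhesin can fail because other lines transcribe it weakly, while a bystander, possibly displayed alongside it, passes. Both rules mistake a usual property for a necessary one.

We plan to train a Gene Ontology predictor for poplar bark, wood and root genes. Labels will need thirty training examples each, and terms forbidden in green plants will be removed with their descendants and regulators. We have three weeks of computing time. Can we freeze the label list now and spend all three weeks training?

Having no forbidden relatives is likewise only usual for a valid plant term. Regulation of vasculature development, like the small current or the shared transcript, is real but fails inspection, because the process it regulates has been reserved for vertebrates. The model could never predict it, and restoring it would mean retraining.

Schedule label review first, since pruning from forbidden terms removes real plant functions. Gather experimental annotations from all green plants, expecting roughly ten thousand terms, and add plant-only terms and all ancestors. Inspect each conflict, keep real processes, reject computational predictions carrying manual evidence codes, and recompute the ancestors. Then count training examples and freeze the list. Map any imported predictions outside it to their most specific allowed ancestors.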